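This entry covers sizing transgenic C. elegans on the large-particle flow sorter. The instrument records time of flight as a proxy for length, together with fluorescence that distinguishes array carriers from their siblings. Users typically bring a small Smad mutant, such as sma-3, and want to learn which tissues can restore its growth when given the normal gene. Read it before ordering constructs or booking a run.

1. Use elt-3 as the first hypodermal driver. With a Smad, rol-6 and dpy-7 may yield no lengthening despite being active there, and counting thousands of worms cannot repair that false negative.
2. Include the cassette under its native promoter, preferably in a null. This sets the scale for elt-3 rescue, which is likely to be incomplete.
3. Prepare myo-2 plus marg-1 lines with and without any construct that fails alone. Its contribution may emerge only alongside pharyngeal expression, so exclude no tissue before this comparison.
4. Found several lines from fluorescent larvae without selecting on size, which would bias the outcome.
5. Run synchronized 20°C cultures at 96 and about 120 hours after egg laying, gating out progeny. The later run reduces the advantage of early maturation.
6. Calibrate time of flight against micrographs, then report 100 × (mean fluorescent length / mean non-fluorescent length − 1) per line. Siblings control for culture conditions.
7. Inspect pharyngeal reporters at long exposure, because hypodermal leakage could mimic pharyngeal rescue.
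8. Compare hypodermal promoters in your first session. Other groups' results conflict, so our default may not suit your strain.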